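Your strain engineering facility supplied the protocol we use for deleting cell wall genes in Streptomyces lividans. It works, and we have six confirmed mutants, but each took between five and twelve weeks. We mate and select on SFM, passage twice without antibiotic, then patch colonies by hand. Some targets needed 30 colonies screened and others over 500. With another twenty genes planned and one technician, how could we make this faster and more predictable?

I'd select for the second crossover, since waiting for that rare event probably causes most of the variation. Add codA to the vector backbone and plate spores from one nonselective passage on minimal medium with 5-fluorocytosine, titrating first against the parent and a single crossover. Survivors include wild-type revertants, so check about 16 by PCR. Matched arms of about 2 kb help balance the outcomes.

A simpler alternative is gusA in the backbone, so you can pick white colonies with X-Gluc. For stubborn targets, try pCRISPomyces-2, allowing for Cas9 toxicity and plasmid curing.

Pilot the change on your 500-colony target, then run staggered batches of five, outsourcing the constructs if possible. Pick small and nonsporulating colonies too, as wall mutants often grow poorly. If 50 resolved clones are all wild type, retry with a complementing copy. Where a second enzyme might substitute, also try selecting and resolving on L-phase medium (LPMA, 20% sucrose), since routine agar can miss viable wall mutants, though this may not apply in S. lividans.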